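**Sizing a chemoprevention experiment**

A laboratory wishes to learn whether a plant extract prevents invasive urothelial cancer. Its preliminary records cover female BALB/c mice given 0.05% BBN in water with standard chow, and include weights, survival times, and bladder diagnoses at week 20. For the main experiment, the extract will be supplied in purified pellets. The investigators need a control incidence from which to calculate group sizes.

The control incidence must describe the site where cancer actually develops. In chow-fed BALB/c females, that is chiefly the renal pelvis and ureter, where incidence approaches 90% of evaluable mice at 17–20 weeks. Bladder incidence is generally below 20%. Bladder records thus supply the wrong baseline and make probable cancer deaths appear to be toxicity.

1. **Match the animal to the question.** BALB/c females suit upper tract prevention, whereas C57BL/6 males suit bladder prevention.

2. **Reassess early losses.** Invasive upper tract carcinoma is their most likely cause. Accept that attribution when histology shows it and drinking remained normal, and otherwise investigate further. Obstruction and renal failure remain unproven mechanisms.

3. **Give every arm the same documented base diet.** Purified, alanine-free feed can largely remove upper tract cancer without preventing bladder cancer, and the responsible component is unknown. Comparing purified pellets with chow could credit the extract with a diet effect.

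4. **End near week 17.** Follow weight, posture, and hematuria from the first month.

5. **Examine the whole tract.** Section both renal pelves, both ureters along their length, and the bladder, regardless of appearance or manner of death. Disease is often one-sided, but the other side is also damaged, so untreated mice provide the normal reference.

6. **Calculate incidence by site.** For the upper tract, cases are C = left-positive + right-positive − bilateral. With E mice examined and D unexamined deaths, report C/E, bounded by C/(E+D) and (C+D)/(E+D).

7. **Size the groups across those bounds.** Allow for losing perhaps a third of the animals early.

The expected rates have a narrow evidential base and should not be transferred to other doses or durations. A pilot with the intended supplier and base diet should provide the final planning figure.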